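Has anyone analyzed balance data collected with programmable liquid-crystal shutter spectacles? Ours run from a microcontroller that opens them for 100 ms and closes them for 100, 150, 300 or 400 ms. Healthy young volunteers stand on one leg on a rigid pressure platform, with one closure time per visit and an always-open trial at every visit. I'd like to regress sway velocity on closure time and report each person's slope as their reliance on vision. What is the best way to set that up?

A quick regression would probably give slopes near zero and suggest that your volunteers hardly use vision, even if the shutters disturb them considerably. For healthy adults in this stance, most of the rise has happened by about 50% occlusion, which is where your series starts.

Your horizontal axis also mixes two variables. The fraction blocked is closed/(open + closed), so you have 50%, 60%, 75% and 80%. The switching rate is 1000/(open + closed) with times in milliseconds, so you also have 5, 4, 2.5 and 2 Hz. Longer closures are darker but slower, and needn't be more disruptive.

Fit closure time as a categorical factor instead. Report 100 × (shuttered − open)/open against each visit's baseline, and counterbalance the visit order. Add eyes-closed trials for comparison.

Since you control the timing, you can also cross 50% and 80% occlusion with 2 and 5 Hz. The open/closed pairs are 250/250, 100/400, 100/100 and 40/160 ms.

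Examine anyone with chronic ankle instability separately. They may sway more at the fastest rate, though the evidence is weak.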